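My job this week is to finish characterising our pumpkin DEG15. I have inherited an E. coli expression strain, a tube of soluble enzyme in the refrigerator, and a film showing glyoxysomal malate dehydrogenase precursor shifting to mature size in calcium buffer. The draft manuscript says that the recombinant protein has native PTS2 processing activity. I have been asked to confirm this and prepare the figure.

A quick repeat could have me labelling general proteolysis as native processing. This junction is so readily cleaved that even an unrelated protease gives the mature product. Adding an inactive mutant would not settle specificity either.

The claim must rest on thiolase and glyoxysomal citrate synthase. I need discrete mature products from both, matching size markers and missing from buffer and inactive-enzyme lanes.

The refrigerated enzyme has probably degraded, so I will make more and inspect it on a gel. After clearing the labelled precursors for 20 minutes at 50,000 × g, I will mix enzyme and substrate at 10 µL apiece. Reactions will get either 2 mM calcium with calmodulin or 2.5 mM EDTA/EGTA, and run at 30°C for three hours and overnight. Since those conditions are unproven, I want plant-derived dimer alongside.

I should warn everyone that bacterial enzyme may fail even with both additives. If only malate dehydrogenase shifts, the sentence comes out of the draft, and I will propose testing the construct in deg15 knockout plants.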